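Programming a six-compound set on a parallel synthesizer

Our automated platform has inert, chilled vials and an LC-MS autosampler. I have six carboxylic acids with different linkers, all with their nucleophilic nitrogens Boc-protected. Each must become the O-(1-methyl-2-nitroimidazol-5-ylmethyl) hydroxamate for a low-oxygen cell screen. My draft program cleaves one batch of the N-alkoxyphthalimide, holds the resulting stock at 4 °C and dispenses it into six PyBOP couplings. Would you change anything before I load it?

Yes, change the shared building block to the chloromethyl nitroimidazole. Your planned stock contains an unstable hydroxylamine, so all six vials would depend on a reagent that falls apart. Its decomposition rate and mechanism are unknown, and you cannot count on a chilled rack or faster dispensing.

Convert each acid to its hydroxamic acid first, using carbonyldiimidazole (1.5 equivalents, dry THF, one hour), then hydroxylamine hydrochloride (2 equivalents, 18 hours). Isolate and dry the products. Treat each with NaH in dry DMF at −5 °C for 20 minutes, dispense the chloride, and allow 18 hours at room temperature. Begin with 1.0–1.1 equivalents of each reagent. Finish with TFA and triisopropylsilane in dichloromethane, then reversed-phase HPLC.

With the other nitrogens protected, O-alkylation should give around 70–85%. That expectation rests on one cinnamic scaffold, so pilot every linker. Your LC-MS will show a gain of 139 Da for either N- or O-alkylation, so confirm the oxygen-bound methylene by carbon NMR.

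Keep the vials small and vented to inert gas, and disable heating, because NaH in DMF can run away. Contain the chloride as a potent alkylator.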